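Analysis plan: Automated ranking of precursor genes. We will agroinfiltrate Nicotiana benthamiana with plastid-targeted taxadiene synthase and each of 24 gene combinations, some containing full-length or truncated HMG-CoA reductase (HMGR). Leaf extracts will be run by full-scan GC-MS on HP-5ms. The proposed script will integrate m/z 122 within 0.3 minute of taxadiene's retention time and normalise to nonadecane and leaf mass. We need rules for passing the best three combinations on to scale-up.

The script will establish peak identity before ranking. HMGR raises a host compound about 0.1 minute ahead of taxadiene, inside the proposed window, and the truncated form gives roughly ten times more. It shares m/z 272, 257, 122 and 107, so the script could reward combinations that add no taxadiene. Replication and normalisation would preserve that error.

1. We will infiltrate each combination without the synthase as well, and include synthase-only leaves in every batch.
2. The script will extract m/z 218, 203, 175 and 147, the host compound's extra ions, and compare spectra across each peak with the synthase-only spectrum. A single symmetrical peak will not suffice, because low levels merge almost completely.
3. A combination will pass to integration if its synthase-free extract lacks the compound and its product peak matches taxadiene throughout.
4. The others will be rerun once the peaks are resolved. We will first try a changed oven program or column on mixed synthase-only and booster-only extracts.

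Unresolved combinations will be marked undetermined, and the three winners will come from clean or resolved peaks.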